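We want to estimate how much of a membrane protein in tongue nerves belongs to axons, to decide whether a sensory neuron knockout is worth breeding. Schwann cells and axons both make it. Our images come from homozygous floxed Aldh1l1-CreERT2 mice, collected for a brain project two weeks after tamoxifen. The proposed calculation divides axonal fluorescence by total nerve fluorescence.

The driver in these mice can also act in tongue nerves, where Aldh1l1 is detected in S100-positive Schwann cells. The denominator has probably shrunk, inflating the axonal share.

Set normal nerve signal to 1, with Schwann cells contributing f. If a fraction r of them lose both alleles, f × r of the signal is no longer replenished. With half-life h, the portion of that pool gone at time t after deletion is 1 − 2^(−t/h). Axonal and vascular signal persists, leaving roughly

R = 1 − f × r × (1 − 2^(−t/h)).

A true axonal share a thus appears as a/R. For illustration, f = 0.6, r = 0.8 and t = 2h give R = 0.64, making a 40% share look like about 60%.

Those inputs are hypothetical. Evidence from one floxed protein supports a decrease without fixing its size, and a very stable protein would barely change. Base the breeding decision on tamoxifen-treated Cre-negative littermates, outlining nerves with an independent marker and averaging per mouse. Check the driver locally with Aldh1l1/S100 co-staining and a Cre reporter.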